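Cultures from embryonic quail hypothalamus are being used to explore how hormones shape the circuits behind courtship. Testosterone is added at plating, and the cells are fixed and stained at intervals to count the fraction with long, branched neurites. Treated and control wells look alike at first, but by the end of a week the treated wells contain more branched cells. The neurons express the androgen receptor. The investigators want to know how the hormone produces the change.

Begin with what a well contains. The experimenter sets the testosterone concentration, T, but hypothalamic cells carry aromatase, which converts testosterone into estradiol, E. If T stays roughly constant and the enzyme is unsaturated, then

dE/dt = kT − cE,

where k describes conversion and c describes removal. Starting without estradiol gives

E(t) = (kT/c)(1 − exp(−ct)).

The well therefore gradually acquires a second hormone. As a simple approximation, write the response above vehicle as

R = aT + bE,

where a and b are the activities of the two hormones. Since E is proportional to T, the response rises with testosterone dose even when a is zero. Neither a clean dose curve nor the presence of androgen receptors identifies the active molecule. The useful experiments follow from separating the two terms.

1. Supplying E removes the wait for conversion. Compare vehicle, testosterone and estradiol at equal, tissue-relevant concentrations, early and late. A mediator should act sooner. Include a later estradiol metabolite to see whether activity lies further downstream.
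2. The rate k is unknown. Follow labeled testosterone into estradiol in cells and medium by mass spectrometry, and set endpoints accordingly. Test neurons and glia separately and transfer conditioned medium, since one may supply the other.
3. Setting k near zero is the decisive move. Repeat vehicle, testosterone and estradiol with and without the aromatase inhibitor fadrozole, confirming that estradiol production falls. If a is negligible, testosterone loses its effect. Added estradiol should still work, showing that the inhibitor has left b intact.
4. A stained shape is only a marker, so check a function such as synaptic activity.
5. Now test the implicated receptor. An agonist should mimic the active hormone and add little to it, while an antagonist or knockdown should remove its effect.

If no estradiol forms, or testosterone works despite verified inhibition, favor direct signaling or another product, such as dihydrotestosterone.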